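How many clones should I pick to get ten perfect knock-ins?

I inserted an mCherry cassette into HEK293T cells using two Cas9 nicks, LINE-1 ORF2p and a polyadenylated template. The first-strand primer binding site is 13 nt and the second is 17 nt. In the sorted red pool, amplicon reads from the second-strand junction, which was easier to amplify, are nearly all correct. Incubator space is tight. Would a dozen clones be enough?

Probably not, because you measured the reliable end. ORF2p favors poly(A) and extends mismatched primers, apparently starting on the tail, so about half your first-strand junctions could be wrong despite red fluorescence.

Sequence that junction, keeping off-size products, and calculate p as indel-free reads divided by all quality-passing reads. Assuming one insertion per clone, you need about 10/p clones, perhaps twenty, plus spares. Rebuilding with both sites near 30 nt may lift p to around 0.8 at similar efficiency, but 50 nt can lower yield. These are thinly supported, locus-dependent estimates, so remeasure both ends.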